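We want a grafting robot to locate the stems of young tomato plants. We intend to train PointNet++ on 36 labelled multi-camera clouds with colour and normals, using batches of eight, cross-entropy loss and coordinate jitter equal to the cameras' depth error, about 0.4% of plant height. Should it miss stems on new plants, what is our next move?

You are letting realism limit how much a handful of examples gets varied. Models shown near-duplicates tend to overfit, and faint perturbations probably leave rote recall as easy as ever. Here the network could remember where 36 stems stand while neglecting their colour and normals, and its misses would make adequate cameras seem unfit for grafting.

Make the jitter ten to thirty times larger. Noise like yours gives almost no benefit, but 4-11% of height can add around 15 points of stem F1, even though the stems dissolve into haze. Support for that figure is narrow, so run your own search.

On unit-height plants, compute normals first, then add fresh, unclipped Gaussian noise to training coordinates only. Try σ = 0, 0.02, 0.04, 0.08 and 0.12 with several seeds. Pick a setting where validation stem F1 has stopped rising, and verify it on new, unjittered scans from the robot.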